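A 1 mM dose of indole can shield Pseudomonas from an antibiotic. Some mutants seem to lose this protection, yet regain it at a lower or higher dose. Testing only the wild type's dose therefore makes their missing genes look essential.

In mass spectrometry, peptides are identified by breaking them in collisions. Those carrying more charges than basic residues can need about half the default energy, and give weak informative fragments at the usual setting.

The mechanisms differ, but in both cases a fixed setting shortchanges subjects whose best response lies somewhere else.

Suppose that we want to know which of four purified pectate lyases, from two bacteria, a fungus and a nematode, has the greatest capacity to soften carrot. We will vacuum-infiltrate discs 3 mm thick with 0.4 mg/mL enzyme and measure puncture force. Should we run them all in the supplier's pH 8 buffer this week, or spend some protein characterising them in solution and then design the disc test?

The first option again holds unlike subjects to one borrowed setting, so closeness to that setting could pass for ability.

| Subjects | Fixed setting | Possible false verdict |
|---|---|---|
| Bacterial strains | Indole dose | The gene is essential |
| Peptides | Collision energy | The peptide is hard to detect |
| Lyases | Buffer pH | The enzyme softens poorly |

In leaves, infiltration pH can determine whether a lyase macerates at all. In carrot this is a suspicion, with any acid-preferring enzyme most at risk of being underrated.

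Take the second option. Measure each enzyme's activity on polygalacturonate from pH 3.8 to 10, and dialyze it into its optimal buffer. Keep protein and calcium equal. Because pH may itself alter firmness, compare each set of discs with discs given the matching dialysate alone. Include a pH 8 set with its own control, which should show whether the shared buffer changes the order.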